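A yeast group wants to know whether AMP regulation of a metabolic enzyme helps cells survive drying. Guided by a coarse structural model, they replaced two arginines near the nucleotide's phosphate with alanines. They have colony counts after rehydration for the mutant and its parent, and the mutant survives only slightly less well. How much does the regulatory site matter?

Most people would treat the survival difference as the site's whole contribution. Consider how that difference arises.

At free nucleotide concentration L, occupancy is θ = L/(Kd + L). Suppose, for illustration, that protection equals Aθ, where A is protection at saturation. The measured loss is then A × (θwild-type − θmutant), which gives the whole contribution only when mutant occupancy is zero.

Removing phosphate contacts may merely raise Kd. If L is 100 times the original Kd, tenfold weaker binding still leaves about 90% occupancy. Even a crucial site would look minor. The method must therefore drive occupancy toward zero.

1. Sort contacts into base, sugar and phosphate groups, using the best structure of the working enzyme.
2. Remove base recognition and packing, plus one backbone contact.
3. Titrate binding in that functional state, confirming negligible occupancy at cellular AMP levels.
4. Check that basal catalysis persists, then remeasure survival.

At ppGpp Site 1 of E. coli RNA polymerase, removing base recognition exposes a role that phosphate-contact mutations understate. For this enzyme, that design remains a hypothesis, which step 3 tests.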